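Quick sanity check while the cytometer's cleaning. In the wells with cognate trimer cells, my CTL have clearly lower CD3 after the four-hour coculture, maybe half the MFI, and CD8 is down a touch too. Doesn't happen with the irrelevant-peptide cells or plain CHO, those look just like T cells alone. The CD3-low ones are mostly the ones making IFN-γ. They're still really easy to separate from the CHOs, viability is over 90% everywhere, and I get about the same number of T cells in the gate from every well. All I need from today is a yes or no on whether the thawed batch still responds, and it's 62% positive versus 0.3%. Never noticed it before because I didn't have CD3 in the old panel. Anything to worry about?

No, nothing to worry about, and your answer is yes: at 62% versus 0.3%, the thawed batch clearly responds.

The CD3 drop is normal activation-induced downregulation. Triggered TCR/CD3 complexes are internalised and degraded, and losing half the signal in four hours is typical, often with a small dip in CD8. Seeing it only with cognate trimer, and mainly in the IFN-γ producers, is extra evidence of specific recognition.

Your steady counts suggest you aren't losing responders from the gate, so keep it wide enough to include the CD3-low cells and go ahead with the batch.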